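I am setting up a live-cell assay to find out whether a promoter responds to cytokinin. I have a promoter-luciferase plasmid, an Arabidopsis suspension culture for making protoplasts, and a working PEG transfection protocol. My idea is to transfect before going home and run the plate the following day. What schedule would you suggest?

Do it all in one day. Overnight, hormone-independent expression builds a background that can obscure most of the reporter's induction, although the cells' own genes remain inducible. Baseline normalization cannot rescue this.

About 6 hours after the final wash, add D-luciferin to 200 µM and record for an hour. Then add 1 µM trans-zeatin or mock, keep recording, and compare the areas under the curves.

This timing rests on one culture, so try 4, 6 and 8 hours against overnight. Favor the clearest treatment effect relative to noise, regardless of brightness.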